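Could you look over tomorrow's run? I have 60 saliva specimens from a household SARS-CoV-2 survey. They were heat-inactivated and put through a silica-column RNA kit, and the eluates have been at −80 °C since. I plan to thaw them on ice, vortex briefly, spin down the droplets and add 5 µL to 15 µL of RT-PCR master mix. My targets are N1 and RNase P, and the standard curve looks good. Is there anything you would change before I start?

Adding a settling step because these began as saliva would cost time and solve nothing. That precaution belongs to heated, buffered saliva that enters the reaction without extraction. There, resuspended particulates can raise threshold cycle (Ct) values and cause false negatives, so you wait at least five minutes and take only the supernatant. Even then, some specimens lose viral signal despite normal RNase P. Laboratories disagree on the benefit, so anyone testing that way should compare spiked salivas mixed and settled.

Your specimens went through silica columns, which left the particulates behind. You are pipetting purified RNA, so keep your plan.

1. Thaw the eluates on ice and vortex briefly, because freezing can leave the concentration uneven.
2. Spin down the droplets and transfer 5 µL into 15 µL of master mix.
3. Include your usual positive control, no-template control and extraction blank.
4. Call results against the cutoff from your standard curve and detection limit, and repeat any specimen whose controls fail.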